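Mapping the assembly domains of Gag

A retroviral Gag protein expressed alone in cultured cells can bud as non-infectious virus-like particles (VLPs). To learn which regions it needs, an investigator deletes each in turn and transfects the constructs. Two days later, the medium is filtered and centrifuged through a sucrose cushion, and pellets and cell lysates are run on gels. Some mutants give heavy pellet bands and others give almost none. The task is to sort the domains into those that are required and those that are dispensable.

Examine the producer cells by thin-section electron microscopy before calling any domain dispensable. A mutant that makes no recognizable particles can still give a Coomassie-visible pellet band, probably because aggregated Gag leaves on membrane fragments that pass the filter and sediment.

Include full-length Gag and empty vector. Fix cells from independent transfections at harvest, and survey the plasma membrane, cytoplasm and extracellular space. Full-length Gag should form dense spherical shells roughly 100 nm across. Using one detection method, calculate release of pelletable Gag as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

A band accompanied by spherical buds and free particles supports VLP formation. A band accompanied only by broad, dense membrane patches suggests defective assembly. In that case, image the pellet too, since sections can miss rare particles. If it also lacks shells, the domain is needed for recognizable VLPs under these conditions, although the deletion may simply disturb folding.

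The evidence for such misleading bands is narrow and their frequency is unknown, so check each mutant, especially those whose release looks normal.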